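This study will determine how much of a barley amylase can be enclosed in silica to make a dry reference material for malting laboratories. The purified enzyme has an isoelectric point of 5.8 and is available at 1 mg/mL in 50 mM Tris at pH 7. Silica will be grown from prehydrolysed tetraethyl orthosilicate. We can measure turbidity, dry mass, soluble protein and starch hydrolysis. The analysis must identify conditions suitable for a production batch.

Reaction buffer will be the primary factor. Acidic proteins can give essentially no filterable powder in Tris, probably because they attract anionic silica weakly. The leading candidate will be 50 mM glycine at pH 7.4, with Tris removed and no additives, since it can give nearly complete capture. Its pH will be monitored because it barely buffers.

Support for glycine is narrow and may not extend to amylase. We will therefore compare it with the existing Tris buffer, with and without 20 mM calcium chloride. Each 1 mL reaction and its protein-free blank will receive precursor at 1:50. After one hour, samples will be centrifuged at 14,500 × g and washed with water.

The primary outcome will be blank-corrected capture, defined as 1 − (protein mass in supernatant and wash)/(input mass). Turbidity and dry mass will not decide the ranking, because additives such as magnesium can increase precipitate while leaving most protein dissolved.

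The highest-capture condition will be scaled up and collected on a 0.7 μm glass-fibre filter. We will assay the filtrate for losses and confirm activity after release.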